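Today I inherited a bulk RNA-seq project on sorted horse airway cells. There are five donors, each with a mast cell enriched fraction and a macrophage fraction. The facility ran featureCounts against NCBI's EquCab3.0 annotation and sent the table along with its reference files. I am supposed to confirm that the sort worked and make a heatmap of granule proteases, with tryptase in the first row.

My habit would be to look up TPSAB1 and TPSB2, try unnamed loci, and put any absence down to filtering. That would miss a gene bearing another gene's name. Tryptase appears to be called RET in this assembly's annotation, reportedly release 103, and bulk counts would inherit that label just as single-cell counts do.

So I'll judge the sort using MS4A2, FCER1A, LTC4S, HPGDS and GATA2. Then I'll rank genes by fold change over the macrophage fractions and look for surprises, beginning with RET.

Enrichment alone won't identify it, and our release might be correct. I need to translate the candidate from the facility's files and align it with human tryptases. Around 275 residues, high homology and the catalytic histidine, aspartate and serine would persuade me. Around 1,100 residues would suggest the real kinase.

If it passes and tracks MS4A2 across samples, my first row becomes "tryptase (annotated as RET)", and I'll repair the mapping before any orthologue or enrichment analysis. I should note that this is indirect evidence and doesn't tell TPSAB1 from TPSB2.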